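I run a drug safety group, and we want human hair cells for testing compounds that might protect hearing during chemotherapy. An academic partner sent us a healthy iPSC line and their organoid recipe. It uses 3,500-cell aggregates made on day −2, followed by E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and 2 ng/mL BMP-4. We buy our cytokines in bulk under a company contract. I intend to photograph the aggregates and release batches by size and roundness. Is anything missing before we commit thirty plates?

You first need to find the dose for your own BMP-4. Your partner's 2 ng/mL reflects the activity of their preparation, and the requirement reportedly runs from 1.25 to 20 ng/mL depending on lot and supplier. That range is poorly documented, so use it only to decide how widely to search. Size and roundness respond too inconsistently to guide you. Use the thickness of the outer epithelium.

1. Set up a pilot at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. Keep the rest of the recipe unchanged, because the target belongs to that format.

2. Take brightfield pictures of about ten aggregates at each concentration on day 3. Roughly half of lines become too dense to read after that.

3. Measure across the outer layer in three places. Calculate a mean for each aggregate and, from those, a mean for each concentration.

4. Select the concentration that comes closest to 36 µm. Allow for a standard deviation of about 6 µm, but do not treat 30 to 42 µm as a validated release specification. Raise the dose if the layer is too thick, and lower it if it is too thin.

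5. Check the choice before scaling up, since results elsewhere have been mixed. Around day 21, vesicles should express CDH1, TFAP2A, SOX10, SOX2 and SIX1.

6. Look for MYO7A-positive hair cells from about day 65. Do not count vesicles by appearance, because older cultures also form ependymal ones, which express TTR and lack SOX10. Even with good induction, expect only about a tenth of cells or fewer to be otic.

7. Keep concentrated BMP-4 in single-use aliquots at −80°C, replace it every six months, and repeat the pilot for each new preparation. Put lot, dose and thickness target in the batch record.

If screening later requires another culture format, grow several doses to day 21 and adopt the day 3 thickness of the best.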